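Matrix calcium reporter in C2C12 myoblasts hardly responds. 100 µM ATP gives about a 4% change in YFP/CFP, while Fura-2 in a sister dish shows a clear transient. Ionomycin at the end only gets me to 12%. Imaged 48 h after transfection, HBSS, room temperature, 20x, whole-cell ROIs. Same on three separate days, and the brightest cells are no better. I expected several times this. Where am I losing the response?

The weak ionomycin response suggests you are losing dynamic range in the measurement or the sensor, since ATP already gives a third of your apparent maximum.

I'd suspect background and optics first. Whole-cell ROIs at 20x include plenty of signal that cannot respond. Subtract background from each channel, mask on mitochondria, and use a 40x or 60x oil objective. Check that you excite only CFP, near 430 nm, and that CFP falls as YFP rises. Bright cells being no better argues against background alone, so look carefully at the filters.

Next is the sensor itself. Diffuse cytosolic signal means poor targeting, which tandem targeting sequences and less DNA can improve. Some older cameleons also have little range in the matrix, in which case switch to 4mtD3cpv.

Finally, ionomycin may not be giving a true maximum, or resting calcium may already be near saturation for a high-affinity probe. Use 5 µM ionomycin in calcium-free buffer with 1 mM EGTA, then replace with 5 to 10 mM calcium. A large fall in EGTA means you need a lower-affinity probe.

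Reanalyse your existing data, then run that calibration alongside a cytosolic cameleon. If both are flat, blame the optics, and if only the matrix probe is, replace it. Mito-GCaMP6 or CEPIA2mt is a good fallback, ideally at 37 °C.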